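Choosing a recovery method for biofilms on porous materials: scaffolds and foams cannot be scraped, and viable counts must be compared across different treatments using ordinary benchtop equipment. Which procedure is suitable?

Use bath sonication combined with vortexing, followed by dilution and plating. Sonication loosens cells inside the pores, and vortexing flushes them out and helps break up clumps.

Rinse equally sized pieces gently in PBS, drain them consistently, and put each in a tube with 5 to 10 mL of PBS containing 0.05 to 0.1% Tween 80. Use a validated neutralizer instead if the material could carry over antimicrobial. Make sure the pieces are submerged and free of trapped air. Vortex for 30 to 60 seconds, sonicate for 5 minutes at about 40 kHz, and vortex again. Keep tube position and water level constant, and the bath near room temperature. Report log CFU per piece, or per initial dry mass.

Before comparing treatments, try 2, 5 and 10 minutes and choose the shortest time giving maximum recovery, with a planktonic suspension alongside to check for killing. Treatments can change how easily cells detach, so repeat the extraction on some treated and control pieces in fresh liquid. If that yields more than about a tenth of the first count, routinely pool two or three rounds. If you are testing a matrix-degrading enzyme, especially on staphylococci, include an enzyme-only control and check under a microscope that all groups are similarly dispersed. A clump gives one colony, so splitting clumps can raise counts and mask killing.

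If recovery remains poor, mince or homogenize soft scaffolds, or repeatedly squeeze foams in a stomacher bag. For dissolvable scaffolds, gentle dissolution is better still, such as citrate for alginate or collagenase for collagen.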